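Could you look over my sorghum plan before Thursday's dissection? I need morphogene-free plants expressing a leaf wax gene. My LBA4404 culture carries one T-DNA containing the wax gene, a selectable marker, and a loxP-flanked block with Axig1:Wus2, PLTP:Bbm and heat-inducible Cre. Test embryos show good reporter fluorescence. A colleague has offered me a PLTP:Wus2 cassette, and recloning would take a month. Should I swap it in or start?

The usual choice is Axig1:Wus2, whose flaw is that it may make too little WUS to stimulate neighbouring cells. That matters when the trait and morphogenes arrive in separate cultures, and it then calls for a strong promoter such as PLTP. Your wax gene shares a T-DNA with Wus2, however, so the cell that must regenerate makes its own supply. Keep your vector and start on Thursday. Infect, let somatic embryos form, induce Cre with heat, and regenerate under selection. Then confirm by PCR that the wax gene remains and the morphogenes are gone.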